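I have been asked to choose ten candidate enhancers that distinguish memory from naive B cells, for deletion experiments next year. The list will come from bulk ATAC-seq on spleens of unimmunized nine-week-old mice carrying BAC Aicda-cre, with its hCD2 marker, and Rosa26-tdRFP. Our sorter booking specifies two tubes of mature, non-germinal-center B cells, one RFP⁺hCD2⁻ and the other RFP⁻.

My enhancer list depends on what goes into that first tube, and it could be mostly naive cells. Developing B cells can make enough Cre to switch on RFP without staining for hCD2, and they stay red after maturing. I would be comparing two largely naive samples, with real memory peaks diluted out of sight.

Before making libraries, I will measure the RFP⁺ fraction in transitional T2 cells (b) and mature non-germinal-center cells (f) from each mouse. If labeling is stable and survival equal, b/f approximates the share of that tube explained by development. Labs differ on this background, so I need our own number.

If it approaches one, I will require separate evidence of memory and collect only the IgM⁻IgD⁻ cells within the planned gate, confirmed by IgG or IgA. Too few nuclei will mean pooling spleens for each replicate. I will also check that mutated JH4 intron sequences are enriched over naive cells.

That sacrifices unswitched memory, so I will present the ten candidates as switched-memory enhancers.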